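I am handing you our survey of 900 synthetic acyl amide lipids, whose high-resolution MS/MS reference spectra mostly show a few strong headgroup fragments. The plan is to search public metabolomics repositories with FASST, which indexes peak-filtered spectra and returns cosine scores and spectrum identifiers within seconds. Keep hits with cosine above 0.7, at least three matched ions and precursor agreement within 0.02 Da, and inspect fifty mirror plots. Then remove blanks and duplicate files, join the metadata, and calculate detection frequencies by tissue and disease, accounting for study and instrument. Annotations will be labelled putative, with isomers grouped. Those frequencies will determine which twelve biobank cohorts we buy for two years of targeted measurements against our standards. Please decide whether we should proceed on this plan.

Two years of measurements will rest on these frequencies, so let's ask whether we could get a convincing tissue or disease pattern without the lipids being there. Contamination and repeated deposits could do it, but you remove blanks and duplicates. Uneven instrument coverage is addressed as far as the metadata allow. Isomers would match, but you group them, and the targeted work can resolve them against standards.

What about an unrelated molecule with a similar precursor mass and a few of the same fragments? Normally its other peaks would pull the cosine down. But FASST scores filtered spectra, and our references contain little beyond a few headgroup ions. If filtering discards the peaks that contradict the assignment, a crowded spectrum from another compound or a mixture can become an excellent match. Requiring three ions helps little, because fragments of one headgroup tend to travel together.

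Would the fifty mirror plots catch that? If they display the indexed spectra, they omit the same evidence and will look reassuring. Even with original spectra, fifty plots across 900 compounds would say little about the particular hits driving our purchases. Nor would adjusting for study rescue us, since an interfering metabolite could be truly enriched in one tissue or disease across every study.

I can't tell how much of the hit list is affected, and it could be little. I am fairly sure the present plan could miss it, though. Fortunately, the identifiers let us recover the deposited spectra. A true, clean match should stay good with its peaks restored, whereas a match created by filtering should acquire substantial unexplained signal. Testing that costs mostly computing time.

So I would proceed with one change, treating FASST as a way to find candidates. Retrieve the unfiltered spectrum for every hit and rescore it with a cosine that penalises unmatched peaks, then apply your thresholds and draw the mirror plots from those originals. Calculate frequencies from the survivors, still labelled putative, and buy the twelve cohorts only on that ranking.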